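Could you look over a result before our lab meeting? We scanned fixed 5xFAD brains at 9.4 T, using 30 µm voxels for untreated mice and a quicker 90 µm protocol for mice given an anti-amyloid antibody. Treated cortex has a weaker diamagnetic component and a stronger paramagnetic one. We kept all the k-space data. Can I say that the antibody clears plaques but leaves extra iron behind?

You cannot say so yet, because voxel size alone can produce that pattern. In such cortex, coarser sampling makes DECOMPOSE-QSM return higher paramagnetic susceptibility and lower diamagnetic magnitude. The two do not simply shrink together.

Crop the untreated k-space to 90 µm, keeping the field of view. Redo unwrapping, background removal, per-echo inversion and decomposition with the same physical kernel sizes, since averaging finished maps misses this bias. Then compare both groups at 90 µm. Evidence is too limited for a standard correction, so measure the shift within your own untreated brains.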